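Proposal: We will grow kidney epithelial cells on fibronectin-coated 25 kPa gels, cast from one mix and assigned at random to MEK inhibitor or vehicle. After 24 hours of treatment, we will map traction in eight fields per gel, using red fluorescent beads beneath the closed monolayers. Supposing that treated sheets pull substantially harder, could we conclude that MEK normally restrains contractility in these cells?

Review: Most referees would ask whether stiffness differs between the groups, but random assignment from one mix answers that. My concern is that the effect is defined against a control seen in only one of its states. When a reference moves for reasons of its own, the movement gets credited to whatever is compared with it. Biochemists meet this when they divide a captured protein by the bait protein recovered on their beads. If binding helps the bait stay on, a poorly binding mutant gets a smaller denominator and looks healthier than it is.

Your denominator is the closed, untreated sheet, and it may be unusually low. In this system, control traction can fall nearly threefold between about 80% and full coverage, while MEK-inhibited cells hold an intermediate level. The evidence is narrow and the mechanism unknown, but your apparent stimulant of contraction could look like a relaxant in an open sheet.

Since the effect can reverse, one matched coverage cannot support your conclusion. Please run vehicle and inhibitor at both 80% and full closure, with two or three gels per condition in at least three independent experiments. Adjust seeding so that culture time and exposure are equal. Then plot absolute traction against coverage. If controls fall and treated cells stay flat, conclude that treated cells lack the drop that accompanies confluence.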